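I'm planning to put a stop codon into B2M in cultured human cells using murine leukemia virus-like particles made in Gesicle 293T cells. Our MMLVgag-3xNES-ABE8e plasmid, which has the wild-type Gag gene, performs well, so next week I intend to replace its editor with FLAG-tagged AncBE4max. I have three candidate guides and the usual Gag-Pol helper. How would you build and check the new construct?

Build two versions of the fusion, one with human-codon-optimized Gag and one with native Gag as the control. Use your existing helper for both.

The native sequence limits AncBE4max supply in these producers, however well ABE8e performs, so a straight swap can make a sound deaminase look feeble. Recoding gives about twice the editor per preparation and at best severalfold more editing.

Measure FLAG and p30 by ELISA in independent preparations, and test all three guides at nonsaturating doses. Take the recoded version forward once that comparison confirms the gain.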